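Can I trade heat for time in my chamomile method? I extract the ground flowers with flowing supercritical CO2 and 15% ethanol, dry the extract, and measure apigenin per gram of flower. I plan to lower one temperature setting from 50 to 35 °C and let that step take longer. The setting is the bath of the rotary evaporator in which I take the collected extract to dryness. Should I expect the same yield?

**Best answer:** Yes. Trading heat for time is risky inside the extraction vessel, where cooling or using less modifier can make the yield from plant material level off lower. Labs get differing results there, so such a change calls for checking the milder run's cumulative yield curve.

Your change is to the evaporator bath. By that stage the apigenin has already left the flowers under your usual conditions, and it stays in the flask while the ethanol comes off. Set the bath to 35 °C, evaporate to dryness, and assay as usual.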